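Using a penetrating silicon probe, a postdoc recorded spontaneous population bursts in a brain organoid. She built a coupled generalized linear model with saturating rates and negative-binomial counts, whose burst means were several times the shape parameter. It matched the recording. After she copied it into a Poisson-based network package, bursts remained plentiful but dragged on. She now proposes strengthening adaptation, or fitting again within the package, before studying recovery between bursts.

Restore the original count distribution before touching any parameter. The move probably removed the fluctuations that finish a burst. With mean λ and shape r, negative-binomial counts have an excess variance of λ²/r, which is slight at rest and large during bursts. Near the rate ceiling, upward fluctuations achieve little, whereas several silent bins can withdraw enough excitation to end the event. Steadier Poisson firing lets it persist.

The repair is to generate g from Gamma(shape r, scale 1/r) and request a Poisson count with mean gλ. Every channel needs its own g in every bin, because a shared draw would create a different model.

Both of her proposals fall short. Stronger adaptation might shorten bursts, but it would distort the very recovery she wants to study. A Poisson refit would probably burst only rarely, as its couplings may no longer maintain the active state.

This explanation rests on limited evidence from cortical culture. She can test it by simulating with and without g, holding everything else fixed, and comparing burst lengths and spacing with her probe data.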